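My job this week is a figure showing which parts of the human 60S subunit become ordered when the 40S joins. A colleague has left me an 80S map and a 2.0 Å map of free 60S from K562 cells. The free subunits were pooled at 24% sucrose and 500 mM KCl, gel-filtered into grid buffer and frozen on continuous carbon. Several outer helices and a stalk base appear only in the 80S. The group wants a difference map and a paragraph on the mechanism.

I need to repeat the free 60S preparation with sucrose present throughout before I subtract anything. Gel filtration removed it, and isolated subunits can then aggregate and lose peripheral order, whereas assembled 80S ribosomes reportedly tolerate its absence. Damage to just one sample would look exactly like ordering upon joining. Neither the carbon nor the 2.0 Å core rules that out.

1. I will dilute a fresh pool once, sixfold, to 12% sucrose and 100 mM KCl. Each diluent concentration is (6 × target − pool)/5, so a pool like the last needs 9.6% sucrose and 20 mM KCl, alongside 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. I will ultrafilter straight to about 2 µM, with no column or washes, and snap-freeze the spare stock.
3. Just before plunging, I will dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. That leaves 200 nM subunits and 1.2% sucrose.
4. I will put 4 µL on glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge. Because support for this exact sucrose level is thin, I will inspect grids on either side of it for clumps and contrast, with tomograms for ice thickness and particle position if time allows.
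5. Meanwhile, I will see whether the absent features in the old map share one face, which would suggest contact with a surface.
6. I will reconstruct both 60S datasets from the same number of particles and compare them at 6 Å.

Whatever reappears without a 40S comes out of the joining story. Whatever stays weak remains a candidate, although the L1 stalk and expansion segments are mobile even in good samples. Only then will I calculate the difference map, using the new reconstruction.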